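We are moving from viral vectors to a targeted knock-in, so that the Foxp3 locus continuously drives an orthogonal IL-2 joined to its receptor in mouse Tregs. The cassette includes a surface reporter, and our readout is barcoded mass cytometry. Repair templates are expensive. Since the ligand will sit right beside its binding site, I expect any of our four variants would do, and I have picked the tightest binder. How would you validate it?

Spend the template budget on an affinity series first. Proximity promotes binding, but it does not make variants equivalent in sustained signaling. Your tightest binder could resemble starved cells while a poor soluble agonist works well. The knock-in still makes ligand and receptor together, so that risk remains.

Include the weak selective variants, and give each ligand several linkers covering the modeled distance, both glycine-serine and CD25-derived. Treat each pairing as its own candidate.

After editing, remove cytokine and barcode samples together with starved and fed controls. Measure phospho-STAT5 when the reporter emerges and around day three, in both edited cells and their unedited neighbors. Choose by enrichment, calculated as the reporter-positive fraction on withdrawal day five over that on day one. Add Bcl-2 to the panel and run dye dilution separately by fluorescence cytometry.

If a fusion stays quiet, examine transgene RNA, Socs2, Cish, and surface versus total protein before strengthening binding. The evidence favoring weak ligands is slim, so confirm the ranking at your locus's expression level.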